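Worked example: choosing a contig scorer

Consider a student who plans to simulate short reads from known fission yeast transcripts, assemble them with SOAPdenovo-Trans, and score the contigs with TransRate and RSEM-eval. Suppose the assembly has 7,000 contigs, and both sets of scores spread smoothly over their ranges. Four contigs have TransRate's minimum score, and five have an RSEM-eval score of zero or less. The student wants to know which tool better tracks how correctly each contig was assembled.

The task calls for a measure of accuracy and a rank correlation between that measure and each score.

Before choosing the rows to correlate, look at the low end of the scores. In assemblies of simulated short reads, read-based tools can give bottom scores even to accurate contigs. When the bottom group is large and of mixed accuracy, it can decide which tool wins, and the comparison must be reported with and without it. Here, however, at most nine of 7,000 contigs lie at the bottom for either tool. Spearman correlation uses ranks, so even a very negative score has limited influence, and nine rows can barely move the result. The ordinary calculation over all contigs is enough.

1. Run BLAST from the contigs to the true transcripts and from the transcripts to the contigs. Pair the sequences that are each other's best hit. State how contigs without a partner are treated, and use that treatment for both tools.

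2. For each pair, divide the number of correctly matched nucleotides by contig length to get precision, P, and by transcript length to get recall, R.

3. Calculate accuracy as F = 2PR/(P + R).

4. Plot each tool's score against F to see the shape of the relationship.

5. Calculate each tool's Spearman correlation with F on the same rows, giving tied values their average rank.

6. Resample the contigs with replacement, say 2,000 times, keeping each contig's two scores and F together. Calculate the difference between the correlations each time. The 2.5th and 97.5th percentiles give a 95% interval.

The student should report the two all-contig correlations and the interval, noting how few contigs scored at the bottom. If the interval excludes zero, name the tool with the higher correlation as the better one for this assembly. Otherwise, conclude that the data show no clear winner.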